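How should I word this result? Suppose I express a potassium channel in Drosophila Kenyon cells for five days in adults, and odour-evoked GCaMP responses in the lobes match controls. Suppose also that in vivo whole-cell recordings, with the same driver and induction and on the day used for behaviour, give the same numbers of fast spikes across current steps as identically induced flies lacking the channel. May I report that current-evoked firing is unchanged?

Yes, you may. The worry arises when axonal or dendritic calcium is the only evidence. With four days of adult-only NaChBac, for instance, those signals look normal in Kenyon cells even though spiking is strongly suppressed and learning is impaired. A normal cell-body signal would not prove normal spiking either.

Your claim rests on spikes counted directly, with the right controls, driver, induction and time point, which is exactly the evidence it requires. Show spike count against injected current, present the lobe imaging as a calcium measurement, and report current-evoked firing as unchanged.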